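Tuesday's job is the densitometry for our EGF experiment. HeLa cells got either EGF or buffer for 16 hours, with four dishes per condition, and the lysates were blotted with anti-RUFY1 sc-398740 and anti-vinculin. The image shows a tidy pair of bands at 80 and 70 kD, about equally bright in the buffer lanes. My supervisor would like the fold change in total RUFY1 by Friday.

These bands form wherever the antibody sticks, whether or not RUFY1 is there. For sc-398740 in HeLa, silencing RUFY1 spares the 70 kD band, so I must treat it as unrelated despite its plausible size. If it holds constant, summing would make a tripling look like a doubling. I'll take background-subtracted 80 kD signal over vinculin and divide by the average buffer ratio. Friday's slide will give long-isoform RUFY1 and explain why a total is unavailable. Since validation is scant, I'll also check our vial on siRNA-treated cells.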